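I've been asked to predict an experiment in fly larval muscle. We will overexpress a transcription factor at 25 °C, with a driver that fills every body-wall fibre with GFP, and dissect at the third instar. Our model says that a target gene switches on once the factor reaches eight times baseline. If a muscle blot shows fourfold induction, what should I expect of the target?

I would be comparing a mean over many fibres with a threshold that each fibre meets alone. Lumping together things that respond differently flattens the strongest response. Worm trackers see this when undulation grows as turning declines, and overall bending hardly registers the shift.

My fibres needn't oppose one another, since some merely staying at baseline would do it. If a quarter responded, fourfold overall would mean thirteenfold in those. I would predict silence, see the target come on, and wrongly discard the model. GFP can't reassure me, because in adult fat body an evenly active driver can leave most cells without detectable factor. Whether muscle does so, I don't know.

I'll keep the prediction conditional until I have stained the factor itself in matched overexpressing and control larvae, counterstaining so that dark fibres get counted. A shared shift predicts a silent target. If the fibres split, I'll threshold on the controls, measure the positive fraction f, and estimate their level as 1 + 3/f, taking fibres as similar and the rest as unchanged. The target should then switch on in responders if they make up less than about two fifths of the fibres.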